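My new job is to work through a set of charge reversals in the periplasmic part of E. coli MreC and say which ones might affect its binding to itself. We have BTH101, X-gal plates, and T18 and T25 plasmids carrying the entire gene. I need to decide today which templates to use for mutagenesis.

The freezer plasmids are tempting, but intact MreC stays strongly positive with some mutations that silence the domain alone. I would lose those candidates.

I'll subclone residues 33–367 into both vectors, without a signal peptide, to keep the fusions cytoplasmic. Each reversal goes into both, and I'll spot them beside wild type and empty vectors.

White could also mean degraded or misfolded. I'll therefore blot the white ones, which addresses only degradation, and retest them by crosslinking full-length protein with L108C as its sole cysteine. Today I order truncation primers.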